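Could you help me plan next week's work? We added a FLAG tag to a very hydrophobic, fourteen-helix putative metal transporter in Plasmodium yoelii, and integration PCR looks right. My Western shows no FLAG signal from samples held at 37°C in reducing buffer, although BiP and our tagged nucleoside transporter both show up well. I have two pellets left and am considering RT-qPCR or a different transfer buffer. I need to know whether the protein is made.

Repeat the blot with room-temperature sample treatment before either of those. Warming to just 37°C can wipe out one transporter's signal while leaving your controls intact, possibly through irreversible aggregation.

1. Digest an untouched pellet with DNase I, then add an equal volume of unwarmed 2× Laemmli buffer.
2. Divide it between room temperature and 37°C for about 45 minutes.
3. Run matched amounts with similarly prepared wild-type parasites, and take an extended exposure.

The precedent is limited, so let those lanes decide. Meanwhile, don't report the line as negative.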